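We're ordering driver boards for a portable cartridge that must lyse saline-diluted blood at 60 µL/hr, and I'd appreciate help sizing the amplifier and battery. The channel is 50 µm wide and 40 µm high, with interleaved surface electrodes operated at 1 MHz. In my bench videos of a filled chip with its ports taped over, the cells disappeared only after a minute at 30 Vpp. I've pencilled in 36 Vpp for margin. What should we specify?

Most people would add headroom to 30 Vpp, but that figure may reflect heating. In your sealed chip, negative dielectrophoresis would have sheltered cells at the electrode centres. Pumped cells cross the high-field edges and may need considerably less.

Before ordering, remeasure under continuous flow at 60 µL/hr, about 8 mm/s, and at speeds either side. In short, temperature-monitored runs lasting several transits, step downward to the lowest voltage at which cells enter but neither exit nor accumulate. Verify with effluent counts. Size the amplifier and battery from that voltage and its current draw at your fastest expected flow, plus margin.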